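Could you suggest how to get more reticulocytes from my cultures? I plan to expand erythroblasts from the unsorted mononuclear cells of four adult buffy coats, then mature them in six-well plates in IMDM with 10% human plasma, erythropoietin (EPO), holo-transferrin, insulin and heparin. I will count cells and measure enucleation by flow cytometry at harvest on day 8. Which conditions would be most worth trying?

The usual approach is to titrate supplements, but that overlooks the basal medium, which matters even with 10% plasma. Expect roughly a quarter enucleated on day 8 in IMDM, against over half, and more cells, in human plasma-like medium (HPLM). Whether IMDM catches up later is unsettled.

Split one batch between both bases, matching density and feeding. Give each 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, refreshing on days 3 and 6. Compare yield, which is cell count times enucleated fraction. If HPLM yields more, confirm with your other donors and switch.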